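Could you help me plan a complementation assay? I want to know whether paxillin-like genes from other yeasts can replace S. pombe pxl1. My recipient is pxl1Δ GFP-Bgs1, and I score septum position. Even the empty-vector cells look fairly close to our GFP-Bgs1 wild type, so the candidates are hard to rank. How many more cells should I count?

Change the recipient before counting more. GFP-Bgs1 partly corrects the sliding and septation defects of pxl1Δ, and reportedly those of another ring mutant. Wild type has no room to improve, so your assay probably understates how much function the candidates must replace.

1. Prepare wild type and pxl1Δ, each with and without the tag, all carrying empty vector and otherwise identical markers.
2. Stain replicate cultures with Calcofluor White. From length L and septum-to-nearest-tip distance d, obtain percent offset as 100 × (L/2 − d)/L. Record its distribution, the fraction beyond 10%, and separate counts of single and multiple septa. Expect roughly a third of untagged deletion septa beyond that cutoff.
3. Calculate the tagged mutant-control gap minus the untagged gap, with a confidence interval across cultures. A negative result indicates suppression. Only one construct underlies the evidence, so yours may differ.
4. Rank the candidates in the untagged recipient, between empty vector and native pxl1.

Meanwhile, do not treat a nearly normal tagged transformant as proof of complementation.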